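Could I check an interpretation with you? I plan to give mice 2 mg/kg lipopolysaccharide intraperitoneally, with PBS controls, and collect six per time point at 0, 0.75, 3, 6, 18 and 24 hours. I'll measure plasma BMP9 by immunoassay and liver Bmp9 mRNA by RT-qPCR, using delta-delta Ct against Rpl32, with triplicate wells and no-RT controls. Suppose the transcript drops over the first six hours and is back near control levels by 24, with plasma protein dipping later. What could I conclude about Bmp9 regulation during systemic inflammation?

I first wonder whether a general pause in liver transcription could mimic regulation. Normalising to Rpl32 wouldn't fully cancel that, because ribosomal protein messages are long-lived. With rough, illustrative half-lives of two hours for Bmp9 and twenty for Rpl32, six hours of complete arrest would leave 13% and 80%, an apparent sixfold drop. But halving transcription would give only about a 1.6-fold drop. At 2 mg/kg, normally sublethal, the liver vigorously transcribes acute-phase genes while repressing others, so near-total arrest is implausible.

Could the reference rise instead? A fourfold artefact would need Rpl32 to shift two cycles, which is unlikely within six hours and would show in raw Ct values at equal RNA input. Neither explanation fits especially well, and the plasma dip is independent of normalisation. Its lag makes sense as existing protein clears, although vascular leakage or consumption could contribute.

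I would conclude that LPS-induced inflammation transiently downregulates hepatic Bmp9 mRNA relative to time-matched PBS controls, with recovery by about 24 hours and a later plasma fall consistent with reduced liver output. I couldn't yet distinguish reduced transcription from faster decay, or direct LPS action from cytokine signalling.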